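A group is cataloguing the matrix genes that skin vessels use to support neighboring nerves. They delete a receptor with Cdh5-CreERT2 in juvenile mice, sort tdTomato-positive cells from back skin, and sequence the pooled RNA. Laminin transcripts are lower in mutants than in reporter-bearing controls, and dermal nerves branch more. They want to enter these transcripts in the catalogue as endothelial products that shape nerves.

Start from how a cell enters this sample. It turns red if its Cdh5-driven Cre recombines the reporter once, after which brightness no longer reflects Cdh5 expression. Perineurial cells, which wrap nerve bundles, express Cdh5 (VE-cadherin) weakly but sufficiently. For any transcript, therefore:

Measured level = (1 − f) × endothelial level + f × non-endothelial level.

Here f is the non-endothelial share of the RNA. A decrease can come from either level or from a shift in f. The same Cre deletes the receptor, and perineurial receptor loss can itself lower laminin and alter branching. Both observations thus implicate only Cdh5-expressing cells.

To separate the terms, sequence reporter-positive cells individually without CD31 selection. Check receptor expression and loss in cells carrying Krt19, Slc2a1, Itgb4 and Perp but lacking Pecam1.

To separate the causes, delete with Krt19-CreERT, which spares skin vessels. Compare branch points per labeled nerve with reporter-bearing controls at the same hair cycle stage, and check follicles, which also recombine. Matching changes support perineurium, while no change may reflect sparse deletion. An endothelial entry requires a driver verified to spare perineurium.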